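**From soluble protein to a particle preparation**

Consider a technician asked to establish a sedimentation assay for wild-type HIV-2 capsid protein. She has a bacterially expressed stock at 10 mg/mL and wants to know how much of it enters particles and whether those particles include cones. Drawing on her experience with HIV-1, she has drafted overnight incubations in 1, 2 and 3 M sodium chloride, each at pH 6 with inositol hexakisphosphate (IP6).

Every tube in this series relies on chloride. The design varies the amount of salt, but for HIV-2 the identity of the anion matters more. Even the 3 M tube is likely to remain clear, despite the IP6 and the long wait. In 1 M glutamate, by contrast, particles start forming in minutes or less.

The pH is a second obstacle. Once HIV-2 protein does assemble, the acidic setting familiar from HIV-1 cone preparations makes predominantly spheres. Cones and tubes call for pH 7.0. A 200 µL preparation is made as follows.

1. Bring stocks of 2.5 M potassium glutamate, 1 M potassium HEPES and 50 mM IP6 to pH 7.0. Sodium glutamate can also serve, but acetate is unreliable.
2. Pipette 80 µL of glutamate, 10 µL of HEPES, 4 µL of IP6 and 2 µL of water into a tube.
3. Finish with 104 µL of protein, since the reaction may begin on contact. The protein is now at about 200 µM.
4. Keep the mixture at 37 °C for an hour, extending to several hours if it is slow. Monitor absorbance at 350 nm relative to buffer alone.
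5. Withdraw 3.5 µL, let it adsorb to a grid for 90 seconds, and use 2% uranyl acetate for both washing and staining. Save another aliquot as the total fraction.
6. Centrifuge what remains for ten minutes at 16,000 × g at room temperature. Keep the supernatant, and rinse the pellet in complete assembly buffer.
7. Load equivalent amounts of the three fractions on a gel to estimate the share that sedimented.
8. Score 50 or more particles from separate regions of the grid, because disordered protein sediments too. If cones are rare, use a more concentrated stock to approach 500 µM at the same pH.

Laboratories have not all obtained the same results, and other isolates may behave differently. The technician should retain one NaCl tube, at pH 7.0, to test the anion effect on her own protein.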